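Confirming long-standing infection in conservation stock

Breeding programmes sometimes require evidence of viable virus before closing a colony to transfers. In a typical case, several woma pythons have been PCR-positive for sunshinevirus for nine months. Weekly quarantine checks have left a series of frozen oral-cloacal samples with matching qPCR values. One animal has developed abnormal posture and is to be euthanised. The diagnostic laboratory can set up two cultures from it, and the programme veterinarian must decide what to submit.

Submit the oral-cloacal swab with the highest qPCR load in the animal's whole series. Shedding rises and falls over months, so an archived sample may be considerably better than one collected on the last day. Choose by rank, because no minimum load for successful culture is known. The fluid is vortexed, clarified and passed through a 0.45 µm filter, then cultured on viper heart cells with antibacterial and antifungal agents.

The second submission is liver and kidney, combined into one clarified homogenate. Although the signs point to the nervous system, brain is better used for histology. In prolonged infection it can be the most consistently damaged organ and still yield no virus.

Cultures are passaged roughly every seven days and examined for syncytia, with confirmation by supernatant qPCR and samples from uninfected animals as controls. A swab isolate demonstrates infectious shedding on its collection date.

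This order of preference rests on limited evidence from carpet pythons and may differ in womas. Freeze spare swabs and organs, including some brain, so that it can be checked when more cultures are affordable.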